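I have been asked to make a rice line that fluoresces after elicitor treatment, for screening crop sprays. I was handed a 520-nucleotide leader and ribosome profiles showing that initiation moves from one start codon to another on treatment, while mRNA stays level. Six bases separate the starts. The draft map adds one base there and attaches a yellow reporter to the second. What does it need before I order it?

Above all, I need to strengthen the first start and lengthen the gap in the same construct. I will put an adenine-rich Kozak context, with a purine at −3, directly before that start, and add five histidine codons between the two. Six native bases, 15 spacer bases and the extra base make 22, so the first start remains an out-of-frame decoy.

The draft only diverts ribosomes that actually initiate at the decoy. Any that slip past will make reporter in unsprayed plants, and neither context nor spacer alone is likely to silence that.

My instinct is to leave the context alone to protect induction. However, elicited bypass can persist with a strong start, even without the gene's downstream coding region. I will keep the full leader and check that I have created no extra start and no decoy-frame stop ahead of the reporter.

The evidence comes from a single leader, so I will also order frameshift-only, context-only and spacer-only versions, plus in-frame controls. I will image and immunoblot them all after mock and elicitor treatment.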